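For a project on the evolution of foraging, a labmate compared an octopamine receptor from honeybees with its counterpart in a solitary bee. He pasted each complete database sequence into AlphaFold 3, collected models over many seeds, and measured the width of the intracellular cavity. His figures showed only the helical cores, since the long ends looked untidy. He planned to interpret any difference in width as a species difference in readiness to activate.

The review should begin with the parts missing from the figures. A disordered C-terminal tail can be predicted inside the pocket where a G protein belongs, holding the surrounding helices apart despite its low confidence. Tails often diverge between species, so an apparent evolutionary change in the core might only show which tail the software inserts more readily. Whether that happens in these bee receptors has to be checked.

He should restore the hidden residues and tally occupied cavities for each species. More importantly, he should submit new jobs without the tails, because cropping a picture moves no helices. He can align the sequences, locate the end of helix 8 from related structures and falling pLDDT, and cut both just beyond it at equivalent positions.

Each receptor needs roughly 100 models, with helix 8 still folded and the outcome stable to a small change of endpoint. A species gap that collapses points to the tails. One that persists deserves a functional assay, although it does not measure how long either receptor spends active.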